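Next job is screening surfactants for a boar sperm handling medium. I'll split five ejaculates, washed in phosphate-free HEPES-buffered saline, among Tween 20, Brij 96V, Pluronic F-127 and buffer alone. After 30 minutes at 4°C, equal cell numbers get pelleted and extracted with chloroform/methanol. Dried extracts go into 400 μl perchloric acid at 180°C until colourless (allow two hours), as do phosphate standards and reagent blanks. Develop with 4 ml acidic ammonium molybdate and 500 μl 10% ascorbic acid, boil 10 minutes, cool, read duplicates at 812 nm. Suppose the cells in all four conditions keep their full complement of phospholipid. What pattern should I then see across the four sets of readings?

All four sets should give the same absorbance at 812 nm, within assay scatter. Tween 20, Brij 96V and Pluronic F-127 should each come out at about 100% of the buffer value for the same ejaculate, with similarly blue tubes clearly above the reagent blanks.

The assay counts phosphorus in the lipid extract. Digestion releases it as inorganic phosphate, which forms phosphomolybdate and is reduced by ascorbic acid to the blue product. Most phospholipids carry one phosphorus atom, so equal numbers of cells retaining the same phospholipid give equal colour.

Could surfactant carried over with the pellet make the treated samples read differently? Some may enter the chloroform phase, but it would have to supply phosphorus or survive to interfere with colour development. All three are nonionic compounds with no phosphorus in their structures. Most is discarded with the supernatant, and the small organic residue is destroyed during digestion to colourlessness. The saline adds no phosphate either, so there is no reason to expect an offset between treatments.

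For the analysis, average the duplicates, subtract the reagent blank and use the standard curve to calculate lipid phosphorus per cell. The five ejaculates may differ in their absolute values, so compare each treatment with its own buffer control. Those ratios should scatter around 1.0, with no surfactant consistently high or low. A surfactant that stripped phospholipid into the discarded supernatant would instead give a consistently lower ratio.

Record the flat pattern as no detectable loss of total phospholipid after 30 minutes at 4°C at the concentrations tested. All three candidates would pass this part of the screen.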